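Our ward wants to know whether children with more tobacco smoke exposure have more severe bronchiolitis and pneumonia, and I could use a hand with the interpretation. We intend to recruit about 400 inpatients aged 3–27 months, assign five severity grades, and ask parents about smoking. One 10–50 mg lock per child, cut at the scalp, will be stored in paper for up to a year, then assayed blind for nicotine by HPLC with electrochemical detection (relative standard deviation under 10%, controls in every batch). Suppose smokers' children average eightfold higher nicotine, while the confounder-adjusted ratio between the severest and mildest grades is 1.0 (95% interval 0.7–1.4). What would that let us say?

I first wonder whether a poor exposure measurement could have flattened a real trend. Nicotine might be lost or picked up during storage, and small locks are harder to assay. But these errors would need to swamp much of the variation between children. An eightfold separation by parental smoking, against assay variation under 10%, tells me that plenty of exposure information survives.

Then I consider who gets counted. Every child is already ill enough for admission, so smoke could bring more children into hospital without changing the mix of grades there. If doctors admitted mildly ill children more readily from smoking homes, that could also hide a gradient, although it would take a substantial preference and admission mostly turns on oxygenation and feeding.

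I would take this as an informative null result: among children admitted with bronchiolitis or pneumonia, recent smoke exposure measured by hair nicotine was not associated with severity. The interval is compatible with the severest group having about 30% less to 40% more nicotine than the mildest, so a large difference is unlikely while a modest one remains possible. It would not show that smoke is harmless, or say whether it increases the risk of infection or admission.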